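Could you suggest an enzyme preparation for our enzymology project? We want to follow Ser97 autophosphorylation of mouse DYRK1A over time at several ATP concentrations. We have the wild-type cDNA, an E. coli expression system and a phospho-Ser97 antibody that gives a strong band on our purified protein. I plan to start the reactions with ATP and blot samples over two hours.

Most people would first strip the kinase with lambda phosphatase, but Ser97 is modified during folding, and mature protein barely regains it. Instead, make Y319E or Y319D, checking your isoform's numbering, and express it from a cold-shock vector at 6 °C for 24 hours with 1 mM IPTG. Purify it cold, without phosphatase. Cold keeps p-Ser97 low, while the mutation mimics the activation-loop phosphorylation apparently needed beforehand. Cold-expressed wild type won't respond, and acidic Tyr321 replacements aggregate. Before running time courses, verify that ATP raises the signal, remembering that the rates describe a mutant.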